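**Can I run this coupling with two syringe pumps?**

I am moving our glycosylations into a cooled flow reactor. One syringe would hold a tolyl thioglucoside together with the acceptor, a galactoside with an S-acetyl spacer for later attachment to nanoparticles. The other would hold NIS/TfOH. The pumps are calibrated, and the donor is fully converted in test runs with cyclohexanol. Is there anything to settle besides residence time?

Yes, give the acceptor its own downstream inlet. Its thioester probably reacts with the promoter, so a shared feed may deliver almost no disaccharide.

Activate the donor upstream at −78 °C with AgOTf (3 equivalents) and p-toluenesulfenyl chloride (1.0, with no excess). Introduce the acceptor (0.9) only after the donor has consumed the promoter. Silver chloride precipitates, so use a flask if your channels clog.

Support for this comes from limited batch chemistry. Make a short run to check that the activated donor survives transit, confirming the product's mass and intact thioester.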